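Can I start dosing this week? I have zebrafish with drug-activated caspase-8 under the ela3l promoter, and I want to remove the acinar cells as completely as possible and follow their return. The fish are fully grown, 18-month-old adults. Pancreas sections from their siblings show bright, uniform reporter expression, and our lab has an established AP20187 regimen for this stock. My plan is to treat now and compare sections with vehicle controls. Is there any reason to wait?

Promoter-driven ablation kills only cells that express the transgene while the drug is present. That becomes a problem during rapid developmental growth, as in the larval pancreas before about 7 days post fertilization, when immature cells probably switch it on after washout and then repopulate the tissue. In such animals, you wait for proliferation to fall.

Your fish are fully grown, so that phase ended long ago and a delay would gain nothing. Go ahead this week with your established regimen, and confirm the loss against vehicle controls as planned.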